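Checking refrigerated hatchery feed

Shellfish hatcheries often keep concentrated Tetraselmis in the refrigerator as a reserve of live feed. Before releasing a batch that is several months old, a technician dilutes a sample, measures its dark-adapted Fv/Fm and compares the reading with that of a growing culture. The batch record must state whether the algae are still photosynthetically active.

That entry requires a rapid light curve. Some stored algae keep a respectable Fv/Fm, around 0.5, although photosystem II sustains no measurable electron flow. Whether Tetraselmis does so needs checking directly.

Following five minutes of darkness, raise irradiance E through nine 20-second steps spanning saturation for the growing culture. Measure fluorescence before (F) and during (Fm′) each saturating flash. Relative electron transport equals 0.5 × E × (Fm′ − F)/Fm′.

Mark the batch active only when transport is measurable, checking negatives against fresh culture and a filtered blank. With Fv/Fm alone, enter "variable fluorescence persists".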